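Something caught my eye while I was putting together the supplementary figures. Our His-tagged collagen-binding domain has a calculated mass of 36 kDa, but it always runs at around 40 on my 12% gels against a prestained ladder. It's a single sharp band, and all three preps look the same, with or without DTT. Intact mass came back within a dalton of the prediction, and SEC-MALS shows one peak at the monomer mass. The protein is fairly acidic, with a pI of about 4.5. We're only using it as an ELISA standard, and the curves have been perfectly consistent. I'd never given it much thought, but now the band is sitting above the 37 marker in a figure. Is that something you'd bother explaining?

I'd give it one sentence in the legend and move on, because nothing is wrong with your protein. The intact mass confirms that you've made the expected product, and SEC-MALS shows that it's monomeric.

An apparent 40 kDa for a 36 kDa protein is quite ordinary. Acidic proteins often run slowly, probably because they bind less SDS, and prestained markers give only approximate sizes that shift with the gel and buffer system. Neither affects its use as an ELISA standard.

For the legend, you could write: "The purified domain (calculated mass 36 kDa, confirmed by intact mass spectrometry) migrates at approximately 40 kDa on SDS-PAGE, consistent with its acidic composition (pI approximately 4.5)."

Name the ladder in the methods and, if there's room, put the deconvoluted spectrum beside the gel with the predicted and observed masses, so anyone who notices the band has the answer in the same figure.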